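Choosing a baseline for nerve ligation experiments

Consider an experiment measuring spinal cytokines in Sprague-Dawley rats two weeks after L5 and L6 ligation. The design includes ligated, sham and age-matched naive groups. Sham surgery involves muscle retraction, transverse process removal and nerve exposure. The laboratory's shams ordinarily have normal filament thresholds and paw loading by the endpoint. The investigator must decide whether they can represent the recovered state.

Recovery must also be assessed above threshold, because exaggerated responses to painful forces can persist when light touch and stance are normal.

Test both hind paws in all groups before surgery and at the endpoint. Present filaments from about 0.008 to 100 g, five times each, at least five seconds apart, and note passive lifting. Assign 0 to no response, 1 to contraction alone, 2 to withdrawal, 3 to moving the body away and 4 to licking or biting.

Let T be the interpolated preoperative force giving a mean score of 1.2. Calculate A, the area under max(mean score − 1.2, 0), from T to the strongest filament, keeping limits and force scale fixed. Hyperalgesia equals max(endpoint A − preoperative A, 0).

Flooring makes even naive means positive, so compare operated-side sham values with naive values and examine signed changes. Declare recovery only when the difference's confidence interval excludes a meaningful excess, based on naive retest variation. Otherwise, treat shams as surgical controls.

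Evidence is limited and laboratories report conflicting results, so verify this in your own strain.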